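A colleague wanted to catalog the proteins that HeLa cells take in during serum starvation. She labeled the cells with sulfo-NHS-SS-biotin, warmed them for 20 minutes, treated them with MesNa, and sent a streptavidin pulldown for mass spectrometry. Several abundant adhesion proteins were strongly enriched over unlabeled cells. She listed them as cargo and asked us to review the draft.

Such hits arise from both uptake and surface biotin that escapes stripping, and unlabeled cells cannot distinguish them. She should measure uptake beside labeled, never-warmed, stripped cells. If uptake and residual are both 2%, half the signal is false. Where that matters, she should incubate stripped, quenched, intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice, wash five times before lysis, and subtract an identically treated, never-warmed control peptide by peptide. Results differ among labs, so she must confirm that blocking removes surface staining and spares internal staining.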